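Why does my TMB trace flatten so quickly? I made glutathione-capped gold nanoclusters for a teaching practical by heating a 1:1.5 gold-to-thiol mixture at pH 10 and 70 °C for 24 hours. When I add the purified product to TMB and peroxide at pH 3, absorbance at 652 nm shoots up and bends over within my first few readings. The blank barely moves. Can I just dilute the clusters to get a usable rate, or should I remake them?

Go ahead and dilute. Remaking is worthwhile when clusters were grown at the mixture's natural pH of about 2, which leaves them roughly 30 times less active than clusters grown in base. Yours were heated at pH 10, so that loss does not apply, and your acidic readout is also right. Run a dilution series and choose a concentration that gives a straight early trace. Fit that initial slope at 652 nm, subtract the slope of the cluster-free blank, and report the rate together with the gold concentration in the well.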